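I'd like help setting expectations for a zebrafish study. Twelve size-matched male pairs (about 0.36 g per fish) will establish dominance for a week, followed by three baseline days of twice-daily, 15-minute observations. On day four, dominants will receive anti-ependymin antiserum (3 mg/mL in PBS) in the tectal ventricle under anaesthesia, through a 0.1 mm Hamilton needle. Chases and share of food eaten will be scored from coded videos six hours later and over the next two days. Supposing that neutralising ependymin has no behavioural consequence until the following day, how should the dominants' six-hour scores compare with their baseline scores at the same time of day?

Let's imagine we get a misleading drop at six hours despite steady baselines, matched times of day and coded videos. Working backwards, the step none of those controls sees is the injection procedure, since baseline fish were never netted, anaesthetised or punctured.

Could anaesthesia and handling last that long? Zebrafish normally regain swimming within minutes of brief anaesthesia, and the cortisol surge largely subsides within an hour or two. We would need recovery to take several times longer than usual. A brief absence is also unlikely to overturn a hierarchy reinforced for ten days, because the subordinate has learned its role too.

Next we look at injury and pressure. The brain is a few millimetres long and weighs very roughly 5 to 10 mg, so a 0.1 mm needle makes a small track. The volume isn't stated, and several microlitres would be excessive, but a few tenths of a microlitre of isotonic fluid is normally well tolerated and carries only about a microgram of protein. To suppress chasing and feeding across twelve dominants, we would need consistent visual or motor impairment, or substantial malaise. An occasional bad injection is plausible, but a group-wide deficit is unlikely with a suitable volume and placement.

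With neutralisation having no effect yet, we should expect the six-hour scores to be close to the same-time baseline. Dominants should chase at about their usual rate and still take their usual larger share of food, with any ependymin-related change appearing from the next day. An unchanged six-hour score therefore would not mean the injection had failed. To attribute a later change specifically to ependymin, we would want a comparison group given the same volume of non-immune serum.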